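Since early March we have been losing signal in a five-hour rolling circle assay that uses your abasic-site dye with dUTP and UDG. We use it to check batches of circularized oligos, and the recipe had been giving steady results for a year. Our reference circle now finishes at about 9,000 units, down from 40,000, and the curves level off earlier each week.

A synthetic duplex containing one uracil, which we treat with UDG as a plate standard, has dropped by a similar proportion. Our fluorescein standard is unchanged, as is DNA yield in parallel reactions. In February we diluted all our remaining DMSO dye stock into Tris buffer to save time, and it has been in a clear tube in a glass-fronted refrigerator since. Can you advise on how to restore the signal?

The dye has most likely degraded since it was diluted in February, and fresh stock should restore your signal. Weeks in aqueous buffer and exposure to light can both damage it, which fits the timing. Your uracil duplex has fallen in proportion without needing amplification, while the steady fluorescein and DNA yield clear the reader and polymerase. A shrinking supply of active dye would also run out sooner, explaining the earlier plateaus.

Please replace the diluted dye, as it cannot be regenerated and adding more would give you a drifting assay. Keep the new stock concentrated in anhydrous DMSO, in single-use aliquots at −20°C, protected from light and moisture. Let each tube reach room temperature before opening, dilute it on the day and discard the leftovers. Aliquots sized for one plate will save nearly as much time as the bulk dilution did.

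To confirm before committing to a five-hour run, test old and new dye at the same nominal concentration on your UDG-treated duplex, with a no-UDG blank for each. New dye should bring the standard back near its historical value. If both read low, repeat with fresh UDG and buffer, since the assay and standard also share that step. Then run the reference circle at your original gain and look for roughly 40,000 units.

If batches need checking while you wait, run the amplification without UDG or the abasic-site dye and measure the product with a single-stranded DNA stain such as SYBR Gold, relative to your reference circle on the same plate.

It is worth retesting any batches rejected since the February dilution, because they may be perfectly good. Recheck those passed by comparison with the weakened reference too, as limiting dye can make good and mediocre circles look alike. From now on, tracking the ratio of duplex to fluorescein signal on each plate will give you early warning.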